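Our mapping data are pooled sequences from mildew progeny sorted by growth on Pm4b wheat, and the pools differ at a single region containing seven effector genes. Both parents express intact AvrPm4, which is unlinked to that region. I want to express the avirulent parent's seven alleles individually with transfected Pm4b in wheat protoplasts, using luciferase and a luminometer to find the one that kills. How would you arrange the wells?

A mapping peak marks what makes strains differ, which need not be what the receptor recognises. Your parents share the trigger, and natural Pm4 virulence maps to the suppressor SvrPm4. Paired only with Pm4b, it will look inert whichever reporter you read.

Clone all seven genes from the virulent parent too. Give each of the fourteen alleles two treatments, one with Pm4b and one with Pm4b plus AvrPm4. The second is where a suppressor can show itself, as more light than Pm4b plus AvrPm4 only.

Use 0.5 pmol of plasmid per Pm4b isoform and 3 pmol for each effector and the reporter, topping up with GUS plasmid. Include receptor-only wells, since transient Pm4b-V2 is partly autoactive. Those amounts are for a YFP assay, so confirm clear AvrPm4-dependent signal loss with luciferase first.

The direct evidence for rescue covers the GBR_JIW2 allele in cells stably overexpressing Pm4b, so include that allele to see whether your transient setup detects it. Then follow up whichever gene restores light only in its virulent-parent form.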